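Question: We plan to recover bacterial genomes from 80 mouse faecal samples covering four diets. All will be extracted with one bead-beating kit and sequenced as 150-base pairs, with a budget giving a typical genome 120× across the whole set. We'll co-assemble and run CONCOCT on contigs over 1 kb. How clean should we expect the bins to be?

Best answer: Most people would worry about having enough reads to assemble, but co-assembly draws on the full 120×, which is ample for a typical genome.

I'd look instead at how finely that total is divided. When each observation holds only a few counts, chance makes up much of the difference between observations. Adding a constant and taking logarithms distorts the smallest values further.

Your observations are contig coverages averaging 1.5× per sample, and CONCOCT applies just that transformation before fitting Gaussian clusters. Short contigs and rare genomes will have the least reliable profiles. You may therefore get more mixed or split bins than the same money would buy with fewer samples, and lose the rare species first.

Spreading a fixed depth thinly can make a coverage-based binner less accurate, although the evidence comes from simulations and other labs' results vary. Check by simulating a gut community at 120×, divided among 5, 10, 20, 40 and 80 samples, and scoring CONCOCT's precision and recall. If they fall, start from 10–20 samples spanning your diets, at 6–12× apiece, and keep a separate coverage column for each.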